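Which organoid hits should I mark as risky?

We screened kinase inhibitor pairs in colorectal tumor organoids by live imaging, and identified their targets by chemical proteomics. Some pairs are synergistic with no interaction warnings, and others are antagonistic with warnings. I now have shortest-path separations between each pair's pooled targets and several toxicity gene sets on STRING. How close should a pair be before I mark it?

Don't set a distance threshold. Synergistic, unflagged pairs tend to sit nearer to both toxicity and disease genes, so you could mark your best hits.

Instead, propagate from the targets, iterating p ← 0.5Wp + 0.5p₀ to convergence, with W the normalized adjacency and p₀ uniform over targets. Rank non-target genes, keep those above the elbow, and test positive-tailed preranked enrichment for disease and toxicity separately. Expect stronger disease enrichment in synergistic pairs and stronger general and liver toxicity enrichment in adverse ones. Cardiotoxicity and neurotoxicity may remain backward. Confirm these directions in your own two groups.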